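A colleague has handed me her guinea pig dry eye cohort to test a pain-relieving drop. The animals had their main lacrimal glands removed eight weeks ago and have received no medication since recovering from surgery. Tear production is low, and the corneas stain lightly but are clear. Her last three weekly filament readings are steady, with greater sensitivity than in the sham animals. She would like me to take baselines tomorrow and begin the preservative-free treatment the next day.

Is there any reason for me to delay? There would be if these animals were partway into daily 0.2% benzalkonium chloride and scopolamine. That regimen makes guinea pig corneas almost insensitive around day 10, probably through acute injury, before they turn hypersensitive by about day 21. A baseline taken early would describe the wrong state.

But this cohort's dryness is surgical, and nothing caustic is going into the eyes. The operation is long past, and the sensitivity I want to treat is already present and steady. I have no chemical injury phase to wait out and no inducing drugs to maintain.

I'll go ahead tomorrow. I'll record spontaneous blinking and eyelid opening, then filament thresholds, and randomize by animal to drug or vehicle, balancing the starting values. Someone else can code the bottles. Dosing begins the following day, and I'll test both groups alongside the shams in the same sessions. If the drug moves thresholds toward sham values relative to vehicle, and the corneas look no worse, I'll read that as analgesia.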